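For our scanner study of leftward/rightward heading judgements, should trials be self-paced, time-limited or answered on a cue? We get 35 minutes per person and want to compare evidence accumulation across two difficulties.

I'd use time-limited trials, with people responding as soon as they are ready within a generous window. Response times and choices together constrain an accumulation model, and the limit keeps your trial count predictable. Assuming this is fMRI, I'd start here:

- Show the motion until the response, for up to 2 s, and fill any unused time with fixation. Lengthen the window if pilots miss more than about 3% of hard trials, since tight deadlines induce urgency.
- Jitter the gap between trials from 2 to 8 s, averaging about 3.5 s.
- Run four 7-minute runs, leaving time for an anatomical scan and field map. That gives about 280 trials, or 140 per difficulty.
- Interleave two heading angles giving roughly 70 to 75% and 85 to 90% correct, so people cannot set their caution in advance.
- Train and calibrate beforehand, then check the levels during the anatomical scan, because thresholds can shift on the scanner display.

Fit a hierarchical diffusion model with drift varying by difficulty. Hard trials last longer, so they can produce more BOLD signal even in regions that accumulate nothing. Decide beforehand how you will model response time, and report the difficulty effect with and without it, since adjusting can also remove real accumulation signal.

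Cued responses are better if your priority is separating the decision from the movement, or equating visual stimulation. Show about 1 s of motion, wait a jittered 2 to 5 s, and reveal the button mapping only at the cue. You lose informative response times and around a third of your trials.

I'd go fully self-paced only if speeds vary too much for one deadline, as they may in patients, and would still enforce the jittered gaps.

Before booking scans, pilot the exact timing on a few people and simulate the design to confirm that you can recover the drift difference. Rare misses don't rule out urgency, since people may settle for less evidence as even an unpenalized deadline nears. This doesn't happen in every task, so plot pilot accuracy against response time. If both difficulties slide towards chance at the deadline, lengthen the window or compare fixed and collapsing bounds, allowing drift variability in both. Track fixation if you can, because gaze tends to follow the focus of expansion.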